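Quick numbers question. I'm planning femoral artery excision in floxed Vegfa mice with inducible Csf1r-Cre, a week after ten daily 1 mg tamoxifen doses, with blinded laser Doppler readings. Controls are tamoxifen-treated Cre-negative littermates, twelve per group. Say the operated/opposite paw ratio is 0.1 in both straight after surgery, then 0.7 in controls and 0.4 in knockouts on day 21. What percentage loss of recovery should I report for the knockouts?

Let's put the gains on the board first. Controls go from 0.1 to 0.7, gaining 0.6, and knockouts go from 0.1 to 0.4, gaining 0.3. Now we ask whether anything besides Vegfa deletion could open that gap.

Tamoxifen acts on oestrogen receptors in vessels and marrow and can linger beyond a week, while its oil vehicle can stir up macrophages. But both groups get the same doses, so these effects are shared. Anaesthesia and warming alter paw flow, but they are also shared, and the opposite paw corrects for much of that. Activated Cre is the unmatched ingredient and can stress dividing marrow cells. It would need to halve recovery by itself, which seems unlikely after a week's rest, although tamoxifen-treated Cre-positive mice without floxed alleles would check it.

We might also worry that Csf1r-Cre deletes in neutrophils and some lymphocytes. Their share could matter if we claimed a purely macrophage mechanism, but it cannot change the measured difference between genotypes. We simply describe the deletion as Csf1r-Cre-driven.

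So we report a 50% loss of perfusion recovery at day 21, calculated as (0.6 − 0.3)/0.6, with recovery defined as the gain over the immediate postoperative ratio. We give the ratios of 0.4 and 0.7 alongside it. Comparing those directly gives 43%, which is the reduction in final relative perfusion and includes the flow that was never lost.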